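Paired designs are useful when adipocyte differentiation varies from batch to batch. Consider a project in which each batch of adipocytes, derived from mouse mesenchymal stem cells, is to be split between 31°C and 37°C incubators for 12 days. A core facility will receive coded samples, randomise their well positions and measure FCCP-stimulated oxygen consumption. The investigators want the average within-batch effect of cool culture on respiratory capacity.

Ordinarily the facility would run every pair at 37°C and test the paired differences. Pairing removes batch variation, but it cannot recover an effect that the assay condition hides. These adapted cells have a higher maximum than controls when measured at 31°C, and that advantage disappears at 37°C. More batches would only estimate the misleading null more precisely.

Make assay temperature a second factor. Every batch should supply adapted and control wells to a 31°C run and to a 37°C run. Titrate FCCP for each combination, subtract the respiration that survives rotenone and antimycin, and calculate adapted minus control for each batch at each temperature. Keep the two sets of differences separate, since averaging them would dilute the effect. Bear in mind that the cool run also slows the controls abruptly, which could add to the gap.

The pattern holds with 1 µM FCCP in glucose, pyruvate and glutamine without added fatty acids, and other recipes need checking. Where the gap remains confined to 31°C, keep both runs and state the assay temperature beside every maximum.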